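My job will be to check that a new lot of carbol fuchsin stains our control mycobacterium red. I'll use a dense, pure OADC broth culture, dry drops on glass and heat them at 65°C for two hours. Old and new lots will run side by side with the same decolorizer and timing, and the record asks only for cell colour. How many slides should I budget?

Overdecolorizing is the obvious worry, but matched processing means that it would show on the old lot's slide too.

These deposits will also be washed before I see them, and washing thins any poorly bonded layer. Broth smears held only by albumin and heat, without UV-C, shed many bacilli, producing low counts and false negatives. Mine may well shed too.

To mislead me, though, that loss needs a conclusion that rests on number or absence. Mine rests on the colour of the remaining cells, and a dense, pure culture supplies far more than I need.

I'll budget the usual positive and negative control slides for each lot, heat-fix as planned, and compare colours the same day.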